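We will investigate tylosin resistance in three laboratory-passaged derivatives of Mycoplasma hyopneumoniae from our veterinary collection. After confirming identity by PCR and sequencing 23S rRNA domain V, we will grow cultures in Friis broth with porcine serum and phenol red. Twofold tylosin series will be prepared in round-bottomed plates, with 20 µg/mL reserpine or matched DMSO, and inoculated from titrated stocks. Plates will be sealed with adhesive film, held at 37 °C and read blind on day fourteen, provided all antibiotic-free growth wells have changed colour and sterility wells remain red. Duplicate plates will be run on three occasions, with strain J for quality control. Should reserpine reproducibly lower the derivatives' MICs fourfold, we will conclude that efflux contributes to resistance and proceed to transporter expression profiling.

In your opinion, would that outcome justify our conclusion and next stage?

What the plate records is whether enough acid has accumulated to turn phenol red, so we should ask what else could keep a well from turning. Matched DMSO covers the solvent, sealing limits evaporation and gas exchange, and titrated stocks control the inoculum. A 23S mutation would not exclude efflux, since both can contribute. Serum may bind reserpine, but that would more readily hide an effect than create one.

The harder question is whether reserpine is harmless here. A dose of 20 µg/mL is customary for robust, walled bacteria read overnight, where it usually affects growth little. Mycoplasma hyopneumoniae is slow and wall-less, with an exposed membrane and a heavy dependence on transporters for nutrients. A lipophilic transport inhibitor could plausibly slow its growth or acid production without changing tylosin export at all.

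Would our growth wells catch that? They need only have changed colour by day fourteen. As a rough illustration, a control turning on day five and a reserpine well turning on day eleven would both pass. Add partly inhibitory tylosin, and the first culture might still turn before the deadline while the second stays red. That could shift the apparent MIC by two dilutions, and it would repeat on every occasion. Strain J confirms that the assay performs normally, but the derivatives may carry fitness costs that make them more vulnerable, so even an unchanged J would not settle it. Expression profiling would not settle it either, because transporter expression can change with passage or stress.

I would not accept that outcome alone as grounds for the conclusion or the profiling. First, follow each derivative's growth with reserpine alone against DMSO, using daily colour readings and viable counts over time, and run the MIC comparison at a dose causing no measurable delay. If the fourfold shift survives, efflux becomes a reasonable working explanation and profiling is justified. I am confident the present control could miss slowing, though unsure whether reserpine causes it.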